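When does a cell-type label stop meaning one cell type? In mouse marrow cultured with the growth factor FLT3L, the standard surface markers for one class of dendritic cell also collect precursors. These swallow antigen avidly but stimulate T cells poorly, so the dendritic cells appear better at uptake, and worse at stimulation, than they are.

A marker distinguishes its target only from the alternatives against which it was tested. New surroundings can supply others.

**Worked case**

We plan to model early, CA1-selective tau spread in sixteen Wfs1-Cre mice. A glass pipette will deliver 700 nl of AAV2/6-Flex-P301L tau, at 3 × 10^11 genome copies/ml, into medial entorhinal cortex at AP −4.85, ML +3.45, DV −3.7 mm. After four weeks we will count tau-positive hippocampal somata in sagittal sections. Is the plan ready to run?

Here too a molecular label is the sole guarantee of identity, so any unintended cells carrying it will contribute their own behaviour. Wfs1-Cre corresponds to the sorting rule, the injection site to the culture, and the destination of tau to the functional assay. The unwanted cells may be stellate neurons that project to the dentate gyrus, although their involvement, unlike that of the precursors, is unproven. The outcome at this site is known from observation: expect dentate spread with weaker CA1 labelling, easily mistaken for failed Cre specificity.

The plan needs changing, because the destination depends on depth as well as the driver. An immunologist can sort intruders out, whereas here we must move the pipette. Keep AP and ML, and use DV −3.3 for CA1-selective spread. Beforehand, try both depths with a Cre-dependent reporter and Wfs1 and reelin stains. Axons from the dorsal site should end in CA1 stratum lacunosum and largely avoid the dentate molecular layer.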